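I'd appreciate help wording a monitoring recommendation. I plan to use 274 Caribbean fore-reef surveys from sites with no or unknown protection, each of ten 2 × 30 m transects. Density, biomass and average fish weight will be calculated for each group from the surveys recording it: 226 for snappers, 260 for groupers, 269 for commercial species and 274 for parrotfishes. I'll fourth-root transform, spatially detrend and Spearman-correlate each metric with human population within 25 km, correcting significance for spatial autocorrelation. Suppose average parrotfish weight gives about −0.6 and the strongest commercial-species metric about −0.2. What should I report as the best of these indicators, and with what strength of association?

If this recommendation proved wrong, I would look first at the dropped surveys, because neither detrending nor corrected significance can see them. Reefs without snappers or groupers may be the most heavily fished, so excluding them could weaken the density and biomass correlations for those groups.

How much could that matter? The commercial group loses only five of 274 surveys. Even if all five were at the most populated sites, restoring them would move −0.2 to only about −0.25, by a rough rank calculation that ignores detrending. Groupers lose 14, which could take a similar starting value to roughly −0.3. Snappers lose 48 and have more room to move, reaching roughly −0.55 from −0.2, but only if their absences coincided almost perfectly with the highest populations. Patchy, schooling fish are easily missed in 600 square metres of reef, so I would expect many zeros to be scattered. Average weight is undefined where no fish were seen anyway. I can restore zeros for density and biomass as an easy check, but I would not expect the ranking to change.

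I could also go wrong by treating population as a direct measure of fishing, since it accompanies runoff and habitat change too. Selective removal of large parrotfishes is a plausible explanation, and detrending reduces broad geographic confounding, but the cause remains an inference. That limits my wording without altering which metric tracks population best.

I would therefore report: “Of the metrics compared, average parrotfish weight was the best indicator of human population pressure, declining as population within 25 km increased (spatially detrended Spearman correlation about −0.6, 274 surveys), compared with about −0.2 for the strongest commercial-species metric. We recommend monitoring it as an indicator of likely fishing effects on Caribbean fore-reefs with no or unknown protection.” I would call the association moderately strong and give its spatially corrected significance alongside.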